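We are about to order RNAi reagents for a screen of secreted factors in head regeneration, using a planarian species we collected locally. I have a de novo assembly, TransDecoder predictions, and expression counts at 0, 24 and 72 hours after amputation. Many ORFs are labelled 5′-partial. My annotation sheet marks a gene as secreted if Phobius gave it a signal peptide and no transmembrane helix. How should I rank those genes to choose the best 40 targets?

Your "secreted" column rests on unverified TransDecoder starts, and many of those ORFs are 5′-partial. Such an ORF is translated from the transcript's edge, so it may contain a whole protein preceded by translated leader sequence. Even a "complete" ORF can begin too early. Phobius may then mistake the displaced signal peptide for a membrane helix, and a strongly induced factor would never enter your ranking. Repair that column before choosing targets.

1. Return to the Phobius output for all ORFs, running any partial ones that were omitted.
2. Extract those without a signal peptide whose first helix begins within approximately 70 residues.
3. Restart each sequence at the methionine closest to the helix on its upstream side, saving the old and new coordinates. List sequences with no such methionine as unresolved.
4. Put the edited sequences through Phobius, and approve only those edits that produce a signal peptide.
5. Graph the proportion recovered by original helix position. The window has not been validated, so enlarge it if recovery is still common near 70.
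6. Inspect the recovered proteins, because cutting can make a true anchor appear cleavable and nobody knows how often. Look for homologs starting at about the same place, no conservation in the removed stretch, and agreement on cleavage from another predictor. Proteomic matches to the removed stretch, if available, argue against an edit.
7. Join the supported recoveries to your earlier signal peptide positives, then drop proteins that retain helices. Dividing the number recovered by the sum of recovered and earlier positives estimates the share you were missing.
8. Test differential expression across all genes, subset to the revised secreted set, and rank significantly induced genes by fold change at 24 or 72 hours.

Keep recovered genes marked, and review their alignments before ordering your top 40. Factors whose signal peptides were never assembled, or that leave cells without one, will still be absent.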